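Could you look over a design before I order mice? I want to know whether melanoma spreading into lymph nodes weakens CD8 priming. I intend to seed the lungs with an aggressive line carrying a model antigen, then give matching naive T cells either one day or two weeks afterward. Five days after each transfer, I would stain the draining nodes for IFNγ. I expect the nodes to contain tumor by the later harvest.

Data from this design come from T cells entering mice that differ in both tumor age and nodal invasion, so a late drop could wrongly implicate invasion. Small, established lung nodules can activate CD8 cells yet yield few IFNγ producers even when growth is stable and nodes are clean. Day 1 transfers can respond well and hide this. The reason is unsettled, and results vary between labs, so test your own line.

Add a day 7 transfer and unchallenged controls. Repeat the schedule with a noninvasive line, because your aggressive one could invade during the five-day assay. Bear in mind that the lines may differ in other ways.

Label the T cells with a division dye. Five days after each transfer, score division and restimulated IFNγ separately, and screen the nodes by Trp2 quantitative PCR.

If day 7 cells make IFNγ as well as day 1 cells do, the defect is absent at that stage. If they divide but make little in tumor-free nodes, conclude that priming fails without invasion.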